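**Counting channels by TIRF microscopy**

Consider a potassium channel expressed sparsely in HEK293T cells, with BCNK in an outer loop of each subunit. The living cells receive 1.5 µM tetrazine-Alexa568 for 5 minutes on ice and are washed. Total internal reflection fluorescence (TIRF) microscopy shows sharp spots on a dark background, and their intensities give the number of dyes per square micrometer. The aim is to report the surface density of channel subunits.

Measure the fraction of subunits carrying dye before converting any count. It may be only a fifth, even at an exposed site with excellent contrast.

The solution expression 1 − exp(−k[dye]t) predicts half to complete labeling, but on live cells a burst of 1-2 minutes gives way to a much slower rise. Trusting the prediction can underestimate density up to fivefold. Extra time, warmth and dye bring diminishing returns, and concentrations above about 1.6 µM can harm cells.

Calibrate on a confocal microscope as follows.

1. Fuse eGFP to a cytoplasmic end of the BCNK subunit. Label pre-chilled cells exactly as for TIRF, keeping them on ice to limit uptake.
2. React a dye sample with 500-fold excess BCNK for 30 minutes to remove tetrazine quenching.
3. Use fluorescence correlation spectroscopy at your confocal imaging settings to find the brightness of this dye and of eGFP in solution: B = count rate / particle number.
4. Image 15-40 cells in photon-counting mode below detector saturation, applying one membrane mask to both colors.
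5. Calculate N = mean counts / (pixel dwell time × B). Divide the eGFP value by 0.8 to include dark molecules.
6. Take N(dye) / N(eGFP) as the efficiency, and divide the TIRF dye density by it. For the calibration cells themselves, equatorial sections give density as N(eGFP) / (πw₀z₀), where w₀ and z₀ are the lateral and axial focal radii.

Confirm that efficiency is independent of expression and that cells lacking BCNK barely stain. If a 1:1 fluorescent ligand exists, saturating it on unmodified protein should give 100% occupancy after correction for unlabeled ligand.

The evidence for these yields is narrow, and laboratories report mixed results. Check your own system, recalibrating for each site, ligand state, dye and cell type. The figures do not apply to purified protein.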